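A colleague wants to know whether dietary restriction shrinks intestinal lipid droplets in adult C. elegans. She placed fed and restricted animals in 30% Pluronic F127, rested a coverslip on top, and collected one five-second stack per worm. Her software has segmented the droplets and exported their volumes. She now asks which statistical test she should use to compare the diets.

The volumes need checking before any test. Uncompressed adults crawl roughly 120 µm during such a stack, so droplets can be stretched, missed or counted twice. If diet changes crawling, it could also change apparent volume. Record a short time-lapse, and reacquire if the body is moving.

A gentle squeeze with 40 µm spacers still leaves about 24 µm of movement. Getting to 1–2 µm takes the friction that comes from flattening adults to half their width or slightly less.

Measure both groups and aim for 1 − (bead diameter / worm width) of about 0.5–0.6. Use 30 µm beads for widths of 60–80 µm. For thinner animals, try beads 0.4–0.5 times their width, although that scaling is extrapolated. Suspend the beads in cold 30% F127, press the coverslip onto one bead layer within two minutes, and let it set. Sessions of up to ten minutes are well tolerated.

Success varies between labs, so verify stillness in both groups. Register residual internal motion, segment again, and compare diets with each worm as one replicate.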